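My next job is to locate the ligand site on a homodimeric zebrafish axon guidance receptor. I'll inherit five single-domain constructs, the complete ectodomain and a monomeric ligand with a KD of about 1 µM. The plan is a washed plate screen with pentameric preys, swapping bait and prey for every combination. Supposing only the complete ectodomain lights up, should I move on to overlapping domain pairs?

Pairs would be premature. I'd be assuming that two blank orientations exclude a domain, but a piece of a homodimeric receptor can give exactly those blanks and still bind about as tightly as its parent when tethered for surface plasmon resonance. That possibility is reason enough to put all five on chips.

I need biotinylated domains on streptavidin, with the ectodomain mounted the same way for comparison. My reference will be 150 response units of tag alone. Each construct's target is that figure multiplied by its mass over the tag's mass.

I'll flow freshly gel-filtered ligand from 0.1 to 10 µM, regenerating between injections and making sure repeats overlay. After subtracting the reference, I'll fit plateau response against concentration C with R = Rmax × C / (KD + C), Rmax being the response at saturation.

A silent ectodomain means my assay needs repair. If it alone responds, I'll load the domains more densely and examine their folding before ordering pairs. If one domain saturates with a KD near 1 µM, I'll place the main site there.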